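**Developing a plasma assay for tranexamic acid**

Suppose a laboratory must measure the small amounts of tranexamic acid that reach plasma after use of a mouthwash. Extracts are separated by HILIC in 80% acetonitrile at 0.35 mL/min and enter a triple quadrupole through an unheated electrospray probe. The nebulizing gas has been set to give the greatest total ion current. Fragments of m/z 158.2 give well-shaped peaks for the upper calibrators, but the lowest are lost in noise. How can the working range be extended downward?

First acquire full scans of a standard through the column, and compare m/z 158.2 with 199.3, the acetonitrile adduct. On an unheated probe, strong nebulization and fast LC flow can move nearly all the signal into [M+ACN+H]⁺. Tuning on total current can therefore extinguish the very ion being monitored. Flow injection is a poor substitute, since it can overstate the share of [M+H]⁺.

Record both absolute intensities at several gas and LC flows. If the adduct still dominates with high drying gas and a hot desolvation line, make it the precursor. Quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2, which are more selective than simple solvent loss. Fix the source settings, and calibrate on area ratios to the isotope-labeled standard's adduct.

The quantification limit may fall severalfold, but the evidence is narrow, so verify accuracy within ±20% and a CV of at most 20% at your required limit. Compare slopes, matrix factors and sample concentrations wherever both precursors are measurable. Should [M+H]⁺ perform better in plasma, keep it and run both flows low.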